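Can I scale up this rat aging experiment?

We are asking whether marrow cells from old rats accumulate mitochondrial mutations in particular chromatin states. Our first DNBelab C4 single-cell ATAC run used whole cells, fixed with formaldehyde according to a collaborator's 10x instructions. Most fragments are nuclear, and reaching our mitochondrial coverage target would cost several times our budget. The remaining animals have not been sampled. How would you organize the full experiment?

Best answer: Mitochondrial reads arise when fixation keeps mtDNA inside a permeabilized cell, transposase tags it, and a polymerase copies it after encapsulation. Formaldehyde crosslinks proteins to DNA, which may obstruct that last stage on C4. The mechanism is unproven, but expect less than a fifth of fragments to be mitochondrial. With methanol, which does not crosslink, half or more is plausible, along with better transcription start site enrichment.

Changing the fixative therefore comes before titrating formaldehyde or adding reads. Run all spins below for 5 minutes at 4°C.

1. Suspend fresh, washed cells in 1 mL of precooled absolute methanol and leave them on ice for 10 minutes.
2. Pellet at 300 × g, gently take up in 1 mL of cold PBS, and pellet again.
3. Permeabilize on ice for 10 minutes in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Leave out Tween-20 and digitonin.
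4. Add 1 mL of the same buffer made at pH 7.4 without NP-40. Pellet at 400 × g and wash twice more.
5. Take up in PBS with 1% BSA, count with DAPI, and tagment.
6. After sequencing, align to a rat reference with nuclear mtDNA copies masked.

Support for this switch is narrow and yield depends on cell type, so try both fixatives on one animal's marrow first. Include ordinary nuclei to check that peak profiles agree, plus a human–mouse mixture to check that mitochondrial cross-contamination stays below about 1%.

From that pilot, calculate mapped read pairs per cell as target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction). Make sure this also leaves several thousand unique nuclear fragments per cell. Finally, validate very rare mutations with something more sensitive than Sanger sequencing.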